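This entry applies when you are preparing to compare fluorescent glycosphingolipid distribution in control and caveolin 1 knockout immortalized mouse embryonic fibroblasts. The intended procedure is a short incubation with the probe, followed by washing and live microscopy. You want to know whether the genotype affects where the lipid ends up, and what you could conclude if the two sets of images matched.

A quick verdict of "no trafficking defect" would confuse normal entry with normal handling. In some such lines, both genotypes look alike at 15 minutes, yet hours of loading leave the lipid in late endosomes or lysosomes in knockouts and near the nucleus in controls. Findings vary among laboratories, so confirm the behavior with one probe before scaling up.

1. Incubate both genotypes with 5 µM albumin-complexed BODIPY-lactosylceramide or BODIPY-GM1 for 3 hours at 37 °C.
2. Wash, chase for 1 hour at 37 °C, and image live with 20 nM LysoTracker Deep Red.
3. Run ice-binding and 15-minute samples alongside. Agreement argues against grossly unequal labeling, although a small uptake difference could still add up.
4. With genotypes concealed, measure the fraction of each cell's BODIPY signal overlapping LysoTracker at both times.

If comparably labeled cells differ early or never, do not assume a late sorting defect. If knockouts gain extra overlap only after extended loading, retain the protocol and restore caveolin 1 at near-endogenous levels to confirm its role.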